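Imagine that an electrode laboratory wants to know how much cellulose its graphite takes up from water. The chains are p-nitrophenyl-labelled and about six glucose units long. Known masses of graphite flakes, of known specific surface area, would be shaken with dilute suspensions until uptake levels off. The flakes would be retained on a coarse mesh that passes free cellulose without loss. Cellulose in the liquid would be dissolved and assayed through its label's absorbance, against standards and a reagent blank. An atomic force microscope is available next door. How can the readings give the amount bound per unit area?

Each reading reflects the cellulose that remains in the liquid, so the method follows from conservation of mass.

First decide whether graphite is a suitable surface. It causes trouble when these chains are dried on it, rehydrated and sized by atomic force microscopy in liquid. The tip then poorly tracks round features about 4 nm high, while mica gives measurable sheets of about that height. In the present experiment, uptake by graphite is itself the quantity wanted, and it comes from absorbance. Nothing depends on a traced outline, whatever the origin of those features. Keep the graphite and proceed with the usual depletion calculation.

1. Relate signal to concentration. In the linear range, the standards give A = A₀ + kc, where A is absorbance, A₀ is the reagent blank, k is the calibration slope and c is the cellulose mass concentration.

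2. Undo the assay dilution. If a sample was diluted by a factor D, its original concentration was C = D(A − A₀)/k. Calculate Cᵢ for the starting suspension and Cₑ for the liquid collected after uptake.

3. Count the mass. A liquid volume V initially holds VCᵢ and finally holds VCₑ. Since the mesh passes free cellulose, the mass taken up is V(Cᵢ − Cₑ).

4. Find the surface area. A graphite mass m with specific surface area s offers an area ms.

5. Divide mass by area to obtain Γ = V(Cᵢ − Cₑ)/(ms). With V in litres, concentrations in mg/L, m in grams and s in m²/g, Γ is in mg/m².

6. Repeat the calculation for each starting concentration, averaging the replicates.

Plot Γ against Cₑ and report that curve as the uptake of cellulose by this graphite at the working temperature.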